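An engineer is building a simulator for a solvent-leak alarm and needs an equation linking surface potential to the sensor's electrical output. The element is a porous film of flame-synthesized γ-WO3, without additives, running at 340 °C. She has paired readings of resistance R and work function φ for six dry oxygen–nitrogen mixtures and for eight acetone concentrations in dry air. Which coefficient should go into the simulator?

Transport over grain barriers gives Δln R = qΔVs/(mkT), where qΔVs is the band-bending change and m a slope factor. With the bulk unchanged, Δφ = qΔVs + Δχ, where χ is electron affinity. Therefore Δφ = mkT·Δln R + Δχ.

Oxygen thus calibrates m only if χ stays constant. On this material the relation can turn non-monotonic, possibly through molecular adsorption. Reject that calibration unless both signals rise reversibly and log-linearly together.

Acetone at fixed oxygen can still give a straight line. Fit ln(R/R_air) = Δφ/(mkT) there and use that effective m, remembering that it includes any proportional dipole contribution.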